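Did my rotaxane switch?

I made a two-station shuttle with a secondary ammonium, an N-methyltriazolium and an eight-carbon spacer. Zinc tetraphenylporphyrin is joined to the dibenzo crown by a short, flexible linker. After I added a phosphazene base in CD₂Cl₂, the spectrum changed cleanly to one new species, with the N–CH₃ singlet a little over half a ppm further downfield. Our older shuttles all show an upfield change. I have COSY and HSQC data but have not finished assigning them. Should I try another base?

Best answer: Keep your base for now. With a flexibly attached porphyrin, a downfield methyl shift of about 0.6 ppm is what successful switching should produce.

Comparing with your older shuttles assumes that the methyl starts out exposed on an extended thread. More likely, electrostatics and π-stacking curl the protonated dication up so that the porphyrin already shields the unoccupied triazolium. Moving the crown onto that station opens the fold. Losing the porphyrin's shielding outweighs gaining the crown's.

Here is how to settle it.

1. Build a model of each state and bend it to see where the porphyrin can go. Eight carbons do not ensure separation, and your short linker can still turn back.

2. Finish the assignments, since they answer your question directly. The triazolium C–H should change by about +1.5 ppm, the neighboring CH₂ by +0.7 ppm, and the CH₂ groups beside the ammonium by −1.2 ppm. If they do, the ring has moved.

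3. Treat the matching porphyrin-free rotaxane with the same base. An upfield methyl there implicates the porphyrin. Also inspect protons remote from both stations in your present spectra, where changes of 0.1–0.4 ppm hint at folding.

4. If you want to claim a shape, search both states several times with CREST and GFN-xTB. Use solvent-accessible surface area and zinc contacts to identify closed, half-open and open families, and keep all three.

5. Calculate G = E(gas, DFT) + G(thermal) + ΔG(solvation), because gas-phase energies alone can misorder floppy molecules. Weight the structures by exp(−ΔG/RT), and check whether those that dominate explain your shifts.

Be cautious about the mechanism in your write-up. It relies largely on implicit-solvent calculations for closely related compounds, so the sign is safer than either the size or the explanation.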